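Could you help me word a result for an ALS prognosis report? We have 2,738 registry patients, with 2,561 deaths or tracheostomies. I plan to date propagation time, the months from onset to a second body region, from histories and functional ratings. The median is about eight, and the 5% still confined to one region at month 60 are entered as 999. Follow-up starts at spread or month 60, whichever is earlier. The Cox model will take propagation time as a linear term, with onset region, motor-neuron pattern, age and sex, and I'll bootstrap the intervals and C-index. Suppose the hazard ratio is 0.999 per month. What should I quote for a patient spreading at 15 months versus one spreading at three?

Let's follow propagation time into the model. For 95% of patients we enter real months, mostly near eight. For about 137 we enter 999, which the model also reads as months. Starting follow-up at spread or month 60 avoids crediting guaranteed survival, but leaves that code untouched.

Now we see what sets the slope. The gap to 999 contributes a variance of roughly 0.05 × 0.95 × 990², or 46,000, against perhaps 100 to 200 among real times. So the coefficient mostly compares non-spreaders with everyone else: 0.999 raised to 990 is about 0.37, allowing for heavy rounding. Genuine curvature between three and 15 months could matter too, but the coding swamps it, and bootstrapping just reproduces the distortion.

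If we convert mechanically, 0.999¹² gives 0.99, suggesting only 1% lower hazard. That is the non-spreaders' advantage smeared over nearly a thousand fictitious months, and the real contrast could be much larger.

So we should quote nothing from this fit. We refit with an indicator for no spread by month 60 and actual months for spreaders, preferably as a spline, then report the 15-versus-three hazard ratio and its interval as applying to survival after spread. We cannot recover that number from 0.999.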